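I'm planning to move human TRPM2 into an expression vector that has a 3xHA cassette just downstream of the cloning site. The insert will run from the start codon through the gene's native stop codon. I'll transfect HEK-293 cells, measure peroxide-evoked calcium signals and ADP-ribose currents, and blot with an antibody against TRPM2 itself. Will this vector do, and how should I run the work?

I'll use this vector as it is and clone the insert as planned. Triple HA is a problem when it is actually joined to the C terminus of human TRPM2. In HEK-293 cells, that fusion loses nearly all of its peroxide response and gives small ADP-ribose currents, despite reaching the surface at the expected size. My insert brings its own stop codon, so translation ends before the cassette. The cells will make untagged TRPM2, and trimming the cassette would change nothing about the protein.

That leaves an ordinary expression experiment.

1. I'll ligate the insert, pick colonies and sequence the coding region and both junctions, as I would for any new plasmid.

2. I'll prepare transfection-grade DNA and transfect cells alongside a mock group from the same passage. Each group needs coverslips for imaging, sparser coverslips for patching and a dish for lysate.

3. After a day or two, I'll load with Fura-2, collect a stable baseline and add 10 mM H2O2. I'll follow the background-corrected 340/380 ratio, using the mock cells to show how much of the rise occurs without the introduced channel.

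4. For whole-cell recording, I'll keep ADP-ribose and calcium fixed in the pipette solution. I'll divide each current by the cell's capacitance and compare the values with those from mock cells.

5. I'll probe the lysates with the TRPM2 antibody and look for the full-length band. An anti-HA blot would serve no purpose, since this protein will have no HA on it.

6. I'll repeat the measurements on independent transfections and summarize each day separately before combining them.

There is no second construct to build for a tag comparison, because this one already encodes the untagged channel. I'll set up the digest with the vector we have.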